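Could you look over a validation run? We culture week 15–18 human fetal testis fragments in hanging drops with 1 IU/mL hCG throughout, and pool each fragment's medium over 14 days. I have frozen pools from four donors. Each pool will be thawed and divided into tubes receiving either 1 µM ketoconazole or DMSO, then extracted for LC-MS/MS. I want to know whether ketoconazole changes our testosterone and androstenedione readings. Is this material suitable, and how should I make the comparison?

The usual approach is to keep hCG the same in both arms and compare drug with vehicle, and its flaw appears when living tissue is meant to become androgen deficient. Stimulated Leydig cells may offset ketoconazole's partial enzyme block, hiding the suppression. In those experiments, hCG belongs in a separate arm.

Your ketoconazole, however, goes into medium that has already left the tissue. No Leydig cells are making steroids in those tubes, so there is nothing for hCG to stimulate. You are testing analytical interference, and your pools are suitable as they are.

1. Thaw and mix each pool, then divide it into matched aliquots, with at least three per condition.
2. Add ketoconazole to 1 µM in one set and vehicle to the other, keeping DMSO at 0.1% in both.
3. Prepare unused medium with and without the drug to reveal background steroids or interfering peaks.
4. Add isotope-labelled internal standards and extract everything together. Include some diluted pools, spiked after dilution, to cover the low end of your working range.
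5. Inject in random order alongside calibrators and quality controls. Inspect retention times, ion ratios and internal standard areas.
6. For each steroid and pool, calculate percentage bias as 100 × (mean drug-spiked result/mean vehicle result − 1).
7. Compare the bias and its confidence interval with limits chosen beforehand, such as ±15%. If they fall inside, accept the assay. Otherwise, improve the cleanup or separation and repeat.

You can read any consistent difference as an effect on the measurement, and you need no new cultures. Should you later dose living explants, bear in mind that laboratories have had mixed results with hCG, and check vehicle against ketoconazole both with and without it. For this run, go ahead as planned.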